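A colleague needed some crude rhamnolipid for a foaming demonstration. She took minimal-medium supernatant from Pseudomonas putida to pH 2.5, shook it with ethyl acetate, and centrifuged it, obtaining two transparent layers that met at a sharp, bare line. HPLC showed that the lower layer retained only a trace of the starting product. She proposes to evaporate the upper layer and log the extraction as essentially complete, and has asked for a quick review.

Her conclusion is reasonable, and she should go ahead. A depleted aqueous phase misleads when material gathers between the water and the solvent and survives centrifugation. Such an interphase, thought to be largely protein, can withhold much of the rhamnolipid from the extract. It is favoured by peptide-rich media and by a pH well above or below about 3. Had she seen one, I would have asked her to save it, quantify the product in the ethyl acetate, and revisit the acid addition.

Her layers, however, were transparent and met with nothing between them. With no third layer to hold it, the product that left the water can be taken to be in the solvent. The purpose of tuning the pH is to obtain just such a boundary, so moving from 2.5 to 3.0 would solve nothing for this batch.

She can transfer the top phase to a preweighed vessel, remove the solvent, and weigh the dry residue. She should label it as crude extract, as usual, and use it for the demonstration.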